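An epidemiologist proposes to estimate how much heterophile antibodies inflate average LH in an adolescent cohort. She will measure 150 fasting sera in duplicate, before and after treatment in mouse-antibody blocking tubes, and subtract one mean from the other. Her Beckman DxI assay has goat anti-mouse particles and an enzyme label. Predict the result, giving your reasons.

Model answer. Subtraction assumes that treatment only takes something away. If the added material can also react with the assay, the difference combines two effects, and a few large errors can dominate a mean.

Here the blocker probably interacts with the anti-mouse particles. The direction cannot be deduced, but on this assay it is known to be upward. Her mean is therefore likely to rise, wrongly suggesting that interference had been hiding LH.

She should expect little change in most sera and spurious 2- to 40-fold jumps in a minority, whose size in an unselected cohort is uncertain. Roche results resist this effect, so she should measure both aliquots there too. She should plot individual treated/untreated ratios on a log scale, and report the median, range and proportions doubled or halved. Rises confined to Beckman should be counted as probable tube artifacts, never as recovered LH.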